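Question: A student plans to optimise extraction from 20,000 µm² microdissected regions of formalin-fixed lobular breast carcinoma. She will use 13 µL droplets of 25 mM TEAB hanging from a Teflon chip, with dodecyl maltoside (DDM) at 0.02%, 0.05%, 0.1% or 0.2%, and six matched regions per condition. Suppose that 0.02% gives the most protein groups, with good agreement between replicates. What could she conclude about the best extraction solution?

Model answer: Her design varies the amount of an additive while assuming that some is needed, and the winner lies at the edge of the range. Such a result fits two explanations. A little may help while more does harm, or every dose may do harm. The second becomes plausible whenever the additive's original purpose has largely disappeared.

DDM is used to keep protein off vessel walls, and a drop with a small footprint on Teflon probably loses little that way. In this system, identifications can indeed decline from zero DDM upwards, with no low-dose peak. The cause is unknown. Weakened surface tension during heating is unlikely to explain it all, since DDM added afterwards can also hurt. She can conclude only that 0.02% is the best of her four doses. Calling it the optimum might enshrine the least damaging of four damaging treatments.

She needs the missing condition, 13 µL of 25 mM TEAB alone, which is the better starting point for these droplets. As findings differ among laboratories, she should test it directly against 0.02%, with six fresh matched regions each, prepared together and searched separately. She should compare absolute protein and peptide counts, because the membrane share can rise while the total falls. Unless 0.02% beats plain buffer, she should leave DDM out.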